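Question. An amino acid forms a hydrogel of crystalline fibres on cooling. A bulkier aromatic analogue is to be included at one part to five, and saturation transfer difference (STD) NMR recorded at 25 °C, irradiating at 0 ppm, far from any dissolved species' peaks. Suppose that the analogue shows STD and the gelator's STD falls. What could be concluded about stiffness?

Model answer. Direct irradiation of the analogue is an unlikely explanation, since it has no peak near 0 ppm.

More significant is that the host is built from the very molecule whose binding is being measured. Displacement presumes a fixed number of sites, but a self-assembled host can make room for a newcomer by growing. Here the analogue may join the fibres, despite its bulk and visible exchange, and lower gelator STD, probably by slowing release. Predicting softening could then get the direction wrong.

Nothing about stiffness follows yet, because gelator STD can fall in stiffer, unchanged and softer gels. Measure dissolved gelator by fully relaxed proton NMR against a coaxial standard, including a control at matched gelator concentration. Then seek the analogue in the wet gel by carbon-13 cross-polarisation magic angle spinning NMR, which detects rigid material. Broad analogue peaks, with more gelator in the solid, would support co-assembly and make stiffening plausible, subject to confirmation by rheology.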